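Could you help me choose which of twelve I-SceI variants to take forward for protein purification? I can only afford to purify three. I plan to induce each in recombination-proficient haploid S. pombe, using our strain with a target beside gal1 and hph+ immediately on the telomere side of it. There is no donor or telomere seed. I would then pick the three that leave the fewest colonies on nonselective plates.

Choose by marker loss, because almost all cells survive cutting at that site and your best variants would look inactive. The likely rescue is recombination at a repeat reached after about 20 kb of inward degradation. Induce each variant without selection, grow colonies, and replica-plate onto 100 μg/ml hygromycin alongside a no-enzyme control. Divide sensitive colonies by total colonies and subtract the control's fraction. Calibrate this score against cutting on a Southern blot before ranking, then purify the three variants with the highest calibrated activity.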